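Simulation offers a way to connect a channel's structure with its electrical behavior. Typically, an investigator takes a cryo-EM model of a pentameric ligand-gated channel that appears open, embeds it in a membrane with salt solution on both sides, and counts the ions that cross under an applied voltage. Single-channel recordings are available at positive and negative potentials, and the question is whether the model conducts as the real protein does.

A structure with an open pore can still have constricted extracellular entrances. Restraining it to the deposited coordinates preserves them, which can cut inward current severalfold and create false rectification. First simulate for about a microsecond without voltage or backbone restraints, keeping the agonist bound. Once the entrance widths plateau, choose at least two representative snapshots whose pores remain open and hydrated. Restrain each backbone to its own snapshot at 5 kcal/mol/Å² for the voltage runs. This correction is partial and little tested, so check inward and outward conductance separately against recordings.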